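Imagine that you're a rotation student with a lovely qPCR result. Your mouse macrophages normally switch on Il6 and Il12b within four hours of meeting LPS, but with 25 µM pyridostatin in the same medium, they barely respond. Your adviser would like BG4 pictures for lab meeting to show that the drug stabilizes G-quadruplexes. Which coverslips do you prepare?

A BG4 picture records the structures that are folded and accessible when you fix the cells. Those structures need single-stranded DNA, which transcription helps supply. If trapping them shuts transcription down, the supply could dry up before you look. That explanation is only a proposal, but the practical problem stands: add LPS with or before pyridostatin, and the extra brightness can be missing altogether. Your co-treated cells may have silenced cytokines and perfectly ordinary nuclei.

So leave LPS off your two most important coverslips. One gets vehicle, and the other gets your four hours of drug, at a dose you've verified is survivable with LPS. Measure each nucleus and divide the drug average by the vehicle average. If that comes out above one in three separate experiments, you have evidence of stabilization, though you still haven't shown why the cytokines fell.

Will every macrophage behave this way? We don't know, because the evidence rests on one line. Prepare LPS-only and combined coverslips too, and find out about yours.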